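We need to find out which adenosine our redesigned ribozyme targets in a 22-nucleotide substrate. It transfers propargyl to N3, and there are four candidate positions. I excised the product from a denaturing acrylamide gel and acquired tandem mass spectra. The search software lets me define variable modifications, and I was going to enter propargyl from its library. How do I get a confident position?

Define a custom **+28.03 Da** modification on adenosine first, or the search may miss your precursor entirely. The library's +38.02 describes the fresh adduct. Gel purification carries it through a ring-opened formamide (+56.03) to a deformylated, still clickable aminoimidazole. Keep both heavier shifts as secondary options, and disregard automatic dimethyl or formyl annotations.

Select the +28.03 precursor, then locate where the fragment ladders from both ends acquire that shift relative to unmodified RNA. Because this chemistry is inferred, support the assignment by checking that an unpurified reaction reads 10 Da heavier.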